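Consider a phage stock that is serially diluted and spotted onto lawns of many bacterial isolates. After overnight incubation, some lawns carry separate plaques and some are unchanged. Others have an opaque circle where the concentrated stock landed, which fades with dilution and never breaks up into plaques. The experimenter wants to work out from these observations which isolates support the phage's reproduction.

A plaque requires both progeny and enough spread through agar before the lawn matures. Its absence therefore means that either requirement may have failed. An opaque circle requires neither, since depolymerases, bacteriocins, abortive infection or lysis from without can produce one. It follows that hosts and non-hosts can look identical, however many plates are poured.

What separates them is progeny, so remove the need for spread by infecting each zone-only isolate in exponential-phase broth. Final phage equals surviving input plus surviving progeny, so the input should be small, about 0.1 phage per cell. Measure the starting titre, shake for 24 hours at a suitable temperature, remove the cells and measure again. Counting requires plaques, so both titrations use the propagation strain.

Now calculate A = log10(final titre / starting titre). Without replication, A should be near zero or negative. Accept a host when A exceeds titration error and any change in cell-free medium in two independent, duplicated experiments. Resident phages could also raise the count, so test the uninfected isolate too.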